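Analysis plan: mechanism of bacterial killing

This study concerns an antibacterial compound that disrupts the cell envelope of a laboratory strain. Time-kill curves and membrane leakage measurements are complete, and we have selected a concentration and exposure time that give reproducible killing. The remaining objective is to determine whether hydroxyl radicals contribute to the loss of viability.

We will cross compound and solvent with 0, 250 and 500 µM of the iron chelator dipyridyl in at least three independent cultures. Every condition will provide viable counts and hydroxyphenyl fluorescein cytometry, with no-dye controls. Killing will be log10(solvent count / compound count) at matching chelator doses.

Survival will be interpreted as evidence about radicals only if dipyridyl lowers the probe signal during co-treatment. A chelator-only control is insufficient, because an otherwise harmless dose can intensify a membrane-active compound's radical signal, DNA damage and killing. Findings differ among compounds, so analysts must check this directly.

Reduced signal with reduced killing will support a contribution. Baseline signal with sustained killing will suggest that radicals are dispensable. Sustained or increased signal will be reported as inconclusive, and increased killing as a chelator interaction.

Regardless of outcome, both readouts will be compared aerobically and anaerobically without chelator. We will use anaerobic starters, purged medium and an obligate aerobe that must fail to grow. Undiminished killing will exclude a requirement for reactive oxygen, while leaving a contribution in air possible.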